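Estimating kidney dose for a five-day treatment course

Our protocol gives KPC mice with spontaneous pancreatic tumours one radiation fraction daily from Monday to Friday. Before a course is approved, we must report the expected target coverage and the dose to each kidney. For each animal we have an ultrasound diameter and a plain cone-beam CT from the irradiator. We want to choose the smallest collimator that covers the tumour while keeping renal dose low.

The usual first attempt is to place a sphere of the ultrasound diameter at the likely site on CT. However, the tumour blends into adjacent organs, so every calculated dose then rests on a guessed position. Establish the real outline first.

1. Inject Fenestra LC intravenously on Sunday, about 24 hours before planning, starting with the supplier's dose. Despite being designed for liver, it builds up in these fibrotic tumours. The wait is essential, because at one hour it shows little beyond vessels.
2. Image on Monday in the treatment position at 60 kV and 0.8 mA with 1440 projections. Log roughly 6 cGy per scan so that imaging is counted in the total.
3. Find the unevenly enhanced mass. Separate it from liver and spleen anatomically, since its brightest parts can resemble them.
4. Draw around both bright and dim portions. Some tumour is no brighter than kidney, and omitting it would favour too small a collimator while overstating coverage.
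5. Cross-check against ultrasound. Experience with this uptake is limited, there is no established Hounsfield cutoff, and diseased pancreas nearby may also enhance.
6. Contour both kidneys and add your setup and motion margin to the tumour. Choose the smallest collimator covering that volume, angle the beams away from the kidneys, and report dose-volume histograms summed over five fractions.
7. Inspect the remaining contrast each morning before considering another injection. A single dose can last at least six days, although the border becomes the brightest part.
8. Verify targeting in a pilot animal by collecting tumour, kidney and duodenum one hour after 4 Gy and staining for γH2A.X. Tumour should stain and spared kidney should not. Adjacent duodenum often stains because it lies within the field.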